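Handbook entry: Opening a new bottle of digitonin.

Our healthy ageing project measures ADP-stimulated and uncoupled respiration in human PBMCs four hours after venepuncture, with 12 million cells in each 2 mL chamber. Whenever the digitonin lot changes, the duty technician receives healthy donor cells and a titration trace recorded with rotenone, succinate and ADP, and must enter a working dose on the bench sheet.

1. Bracket below the trace's maximum, because the biphasic PBMC response peaks at an overdose.
2. Run the complete assay with complex I and II substrates separately at 2, 3, 4, 5 and 6 µg/million cells, since titration hides the inhibition.
3. Compare uncoupled (E) with ADP-stimulated (P) respiration. Insufficient digitonin limits P, whereas excess lowers E first, then both.
4. Record the dose giving E ≈ P with both high, as two depressed rates can also match.
5. Confirm with another donor, because the supporting evidence is limited.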